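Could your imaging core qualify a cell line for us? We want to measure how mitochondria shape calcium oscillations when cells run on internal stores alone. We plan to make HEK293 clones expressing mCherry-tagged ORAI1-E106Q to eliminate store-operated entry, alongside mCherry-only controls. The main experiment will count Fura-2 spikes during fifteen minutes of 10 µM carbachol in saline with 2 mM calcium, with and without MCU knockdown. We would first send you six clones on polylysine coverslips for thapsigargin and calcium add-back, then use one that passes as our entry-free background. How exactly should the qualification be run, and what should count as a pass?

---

Should E106Q block entry? Yes, it poisons channels containing native ORAI subunits, but the block depends on expression. A few working channels may remain. Neither mCherry nor polylysine should trouble Fura-2 much.

Would add-back reveal those channels? Not reliably. Incoming calcium can be pumped out or captured by mitochondria before Fura-2 reports it. With carbachol, SERCA is active, so that same trickle can refill the ER and sustain spikes. Carbachol can also open routes that thapsigargin does not. I therefore see a real risk that a clone with flat add-back still oscillates on outside calcium. An MCU effect could then reflect altered entry.

What would expose that? I would test whether blocking entry further changes the spikes. Low micromolar gadolinium blocks ORAI while sparing extrusion. Millimolar gadolinium would trap calcium and prolong oscillations. Removing calcium covers other entry routes.

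So I would first screen all six clones and the mCherry controls with 2 µM thapsigargin in calcium-free saline for ten minutes, then restore 2 mM calcium. Keep clones with normal store release and no rise beyond a gadolinium-blocked control. Then give fresh coverslips 10 µM carbachol for fifteen minutes in phosphate-free HEPES saline. Compare 2 mM calcium, calcium plus 5 µM gadolinium, and no calcium with EGTA, switching just before stimulation. Record at least fifty cells per condition on each of three days.

What passes? The first spike should be preserved, and later spikes should run down alike in all three conditions, while controls in calcium keep oscillating. I would require spike counts and time to last spike to agree within a preset margin, say 20 percent, and confirm this after MCU knockdown. Expect only a few spikes from a good clone. One that keeps spiking only when entry is available fails, however flat its add-back.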